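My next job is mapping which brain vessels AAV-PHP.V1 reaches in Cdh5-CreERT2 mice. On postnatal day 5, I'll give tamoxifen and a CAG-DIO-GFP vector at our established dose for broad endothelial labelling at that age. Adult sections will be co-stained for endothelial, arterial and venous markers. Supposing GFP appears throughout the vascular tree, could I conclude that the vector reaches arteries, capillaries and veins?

Mistaking neighbouring cells for endothelium is the usual fear, but the co-stains cover that.

I am inheriting a dose, and inherited numbers mislead when the new task needs different quantities. With this vector carrying KRAS(G12D), even 1×10⁹ genome copies gives nearly 60 vascular malformations, while 3×10⁷ gives about two and allows adult survival, probably because rare events suffice.

That trap requires a change of task. My cargo is GFP, and I want broad labelling, exactly what this dose was established for. I'll inject the usual amount, score each vessel type, and take GFP in all three as showing that the vector reaches them.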